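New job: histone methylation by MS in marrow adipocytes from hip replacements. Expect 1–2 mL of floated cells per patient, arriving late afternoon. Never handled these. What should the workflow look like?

I would acid extract the whole cells, then batch the propionylation and bottom-up MS. Isolating adipocyte nuclei first can lose much of the histone. Expect perhaps a few million cells and low microgram histone yields, so use low-binding tubes. Marrow adipocytes may behave differently from subcutaneous ones, so rehearse on two spare samples, blotting equal cell equivalents of cells and extract for H3.

Have the cells delivered at room temperature. Wash three times by flotation in PBS at about 200 g, removing free oil and the liquid underneath. Check an aliquot with Hoechst and BODIPY, because adherent blood-forming cells can easily contribute more nuclei than the adipocytes. If they are abundant, digest briefly with collagenase and refloat. Wash out red cells too, since globins extract with histones.

Drain, add 0.33 M sulfuric acid (try one cell volume) and Dounce for five strokes before chilling, since congealed fat traps nuclei. Spin at 250 g for 10 minutes and remove only the oil. Resuspend the pellet in its supernatant and rotate in a clean tube for two hours at 4 °C. Clear cold at 100,000 g for an hour, or validate a slower spin. Add TCA to the supernatant to 25%, and leave on ice overnight. Allow about four hours. If late arrivals make that impractical, snap freeze the washed cells instead, but test this in rehearsal and treat every patient alike.

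Wash the precipitate four times with cold acetone, marking the tube's orientation because the pellet may be invisible. Check a tenth on a gel against histone standards.

Propionylate 1 to 5 µg twice at pH 8, digest overnight with trypsin at 1:20, propionylate again and desalt on C18. Run nanoLC with DIA, which helps distinguish isobaric forms, and analyze in EpiProfile or Skyline. Randomize batches and include a pooled control. For scant or greasy extracts, cut the histone region from an SDS gel and derivatize in the gel. Keep each patient's pelleted marrow cells too, as a contamination reference.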